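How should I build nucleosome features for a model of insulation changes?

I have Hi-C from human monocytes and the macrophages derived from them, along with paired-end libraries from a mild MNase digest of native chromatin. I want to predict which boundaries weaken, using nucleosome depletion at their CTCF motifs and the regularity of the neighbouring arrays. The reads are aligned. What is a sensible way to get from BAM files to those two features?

Split the fragments by length before computing anything. Use 162–188 bp for the neighbouring nucleosomes, keep 122–137 bp as a separate central feature, and exclude 138–161 bp from the array profile.

Dropping 147 bp fragments feels wrong, but in a mild native digest an occupied CTCF site can protect almost as much DNA as a histone octamer. With the usual 130–200 bp selection, strongly bound motifs may score as poorly depleted, and your model could mistake binding changes for nucleosome changes. Many real nucleosomes still carry linker, which lets you collect them at greater lengths.

1. Tune the limits in whichever cell type has stronger binding. Plot fragment length against midpoint offset from the motif, then place the lower nucleosome limit above the central cloud while keeping the flanks. These sites are too rare to stand out in a whole-genome histogram.
2. Confirm similar digestion and use the same limits for both cell types.
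3. For each class, count midpoints in 10 bp bins, smooth across three bins, and divide by the regional mean. Your features will describe positioning, not absolute occupancy.
4. Check that bound sites show a short-fragment peak within a long-fragment gap, with arrays on either side.
5. Cluster sites on central signal in the more strongly bound cells, and inspect both classes for those clusters in both cell types.
6. Obtain CTCF ChIP for each cell type and H3 ChIP after mild and heavier digestion. Central H3 that declines with digestion suggests fragile nucleosomes.

Until then, avoid labelling the gap "nucleosome-free" or a shrinking peak "CTCF loss". Removing CTCF generally disrupts arrays, so a fading peak between intact arrays need not mean it has gone. Labs disagree about the central particle, and these windows come from one protocol, so let your own plot and ChIP decide.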